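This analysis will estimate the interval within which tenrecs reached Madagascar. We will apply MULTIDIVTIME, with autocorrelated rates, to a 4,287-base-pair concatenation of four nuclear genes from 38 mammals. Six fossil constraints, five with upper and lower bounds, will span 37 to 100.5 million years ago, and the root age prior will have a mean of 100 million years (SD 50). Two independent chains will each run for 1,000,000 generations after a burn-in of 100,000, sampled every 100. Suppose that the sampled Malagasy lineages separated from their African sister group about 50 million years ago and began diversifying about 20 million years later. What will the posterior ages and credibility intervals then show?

If your two chains agreed and the dates were still wrong, the cause would have to be something they share, since convergence only shows that they sampled the same posterior.

The root prior is one candidate. To mislead you, it would need to drag the tenrec nodes by something like ten million years. But an SD of 50 on a mean of 100 is very diffuse, and its density changes little over plausible root ages. Meanwhile, five doubly bounded calibrations fix the timescale much more tightly, and 4,287 bp inform the relative depths. Changing the prior might move the root noticeably, but should move your two nodes by only a million years or two, as a rough estimate. A rerun with a different mean would show this.

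The other candidate is an abrupt rate increase in tenrecs that the autocorrelated model smooths over, making their long branches look too old. Small mammals do tend to evolve quickly, and the calibrations probably all lie outside this group. However, the model lets rates change along the tree, and related afrotherian branches help to estimate that change. An error of a few million years is plausible, but erasing a 20-million-year stem would need a severe rate distortion that nothing here suggests.

You should therefore recover a split from the African sister group near 50 million years ago and a Malagasy crown age near 30. Rough 95% credibility intervals would be 42–58 and 24–37 million years, probably containing the true values and not overlapping. Assuming a single colonisation, arrival falls along the branch between those nodes, so you would report about 50–30 million years ago, or conservatively about 58–24 using the outer limits. That breadth mostly reflects the real length of the stem. More sequence would sharpen its ends, but could not locate the crossing within it.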